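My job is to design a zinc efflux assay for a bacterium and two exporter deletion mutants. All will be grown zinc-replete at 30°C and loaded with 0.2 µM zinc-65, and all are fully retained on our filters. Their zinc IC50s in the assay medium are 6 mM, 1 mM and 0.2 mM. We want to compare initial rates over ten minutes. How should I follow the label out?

Escaping cells could mimic efflux, but the filters retain all three strains, so I can drop that worry.

I'll need an unlabeled chase, and that means exposing every living sample to something biologically active. Conditions imposed just to take a reading can reset the process being read, in the controls as well. I remember that urethane anaesthesia slows the spontaneous rhythm of degenerating mouse retinas. Nobody knows how, and the recordings look beautifully clean.

My imposed condition would be zinc itself. If I reached for a generous 1 mM, I'd be at one mutant's IC50 and five times the other's. Overload there can slow tracer loss, probably because metal inhibits the cells or dilutes their internal label. I would then overstate both export defects, and blame the deletions for something my assay had added.

So I must pick the chase as a dose that each strain can tolerate. I'll start all three at 20 µM, a tenth of the lowest IC50 and still a hundredfold excess over tracer. I'll also pilot 60 and 200 µM, with unchased controls, and measure total cellular zinc by ICP-MS before and after each chase. Any dose that slows label loss while total zinc soars is out. I'll compare net rates at a shared concentration that overloads none of the three.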